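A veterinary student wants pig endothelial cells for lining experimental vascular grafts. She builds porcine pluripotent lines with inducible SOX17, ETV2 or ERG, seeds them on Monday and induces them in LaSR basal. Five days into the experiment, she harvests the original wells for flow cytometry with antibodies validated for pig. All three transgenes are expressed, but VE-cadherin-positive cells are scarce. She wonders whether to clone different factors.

**1. Why is it too early to replace these factors?**

She has tried only one medium and never passaged during induction. In human cells, sparse replating can lift SOX17 from a trace of VE-cadherin-positive cells to around two fifths. Exchanging LaSR for plain DMEM/F12 can make ETV2 about three times as effective without any passage.

**2. What should her next experiment be?**

She should test each factor in LaSR basal, mTeSR and plain DMEM/F12 with growth factors held constant. Each medium needs uninduced, undisturbed and replated wells. Replating means Accutase dissociation on day 2, followed by seeding about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and ongoing doxycycline. She should record cell counts and score VE-cadherin, CD34 and CD31 separately.

**3. When could she fairly abandon a factor?**

She could do so when it remains poor across media, densities and induction lengths while still expressed. The replating settings derive mainly from one human SOX17 line, so her own controls must show whether they help pig cells.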